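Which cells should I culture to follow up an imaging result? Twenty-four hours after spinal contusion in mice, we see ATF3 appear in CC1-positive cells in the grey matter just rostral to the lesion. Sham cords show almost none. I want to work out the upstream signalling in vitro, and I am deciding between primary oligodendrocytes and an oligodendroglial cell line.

You might need neurons instead. At that time, neurons in grey matter bordering a contusion can stain with CC1, although the marker works in shams and injured white matter. This is thinly documented, so check your own sections by combining ATF3 and CC1 with SOX10 and NeuN. Call a cell an oligodendrocyte only when CC1 surrounds a SOX10-positive nucleus, and suspect large cells with pale nuclei even if NeuN is faint. Compare ATF3 with sham levels in each cell type, mouse by mouse, and culture whichever type actually responds.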